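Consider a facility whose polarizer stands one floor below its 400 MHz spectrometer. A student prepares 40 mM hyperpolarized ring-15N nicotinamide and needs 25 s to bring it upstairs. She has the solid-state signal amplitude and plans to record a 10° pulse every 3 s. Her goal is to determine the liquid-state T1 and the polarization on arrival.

Her decisive choice is the solvent pH. She should use light water and sufficient sodium hydroxide for a final pH of 12–13, then transport and detect the solution unchanged. It needs no magnetic carrier or protective additive. Neutral buffer looks adequate, being nearly four units above the pKa, yet low-field relaxation would erase the signal on the stairs. Lifetimes keep increasing toward pH 13. Deuterated water cannot substitute for alkali, and combining them can diminish T1 and polarization. Because reports are inconsistent, she should verify the benefit with her own pH series.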